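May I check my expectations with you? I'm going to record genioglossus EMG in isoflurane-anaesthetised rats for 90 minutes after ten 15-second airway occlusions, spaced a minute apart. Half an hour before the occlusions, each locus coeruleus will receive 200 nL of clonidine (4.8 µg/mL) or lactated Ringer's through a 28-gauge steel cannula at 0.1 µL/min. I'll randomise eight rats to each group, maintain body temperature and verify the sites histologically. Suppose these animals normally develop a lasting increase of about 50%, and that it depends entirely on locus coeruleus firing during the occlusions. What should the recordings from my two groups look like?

My first question is whether enough clonidine will be there. Each side receives about 1 ng at roughly 18 µM, whereas locus coeruleus neurons are inhibited at tens of nanomolar. Diffusion and clearance over 30 to 40 minutes would have to lower the free concentration several hundredfold to lose that effect. Some waning is possible, but I'd expect substantial suppression during the occlusions. Recovery afterwards wouldn't matter, since firing is needed only during induction.

Could the injection itself abolish the increase? A 28-gauge cannula is about 0.36 mm wide, which is sizeable beside this nucleus. Still, it would have to disable much of the nucleus on both sides, and 200 nL over two minutes, followed by half an hour of recovery, is unlikely to do that. The Ringer's group receives the same insult, so damage would show as a lost response in controls and wouldn't be credited to clonidine.

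I'd expect the Ringer's rats to develop inspiratory amplitudes of roughly 150% of baseline, sustained through the later recording, while correctly injected clonidine rats stay near 100%. Both groups should still respond during each occlusion. I'd take baseline after the infusion, since clonidine may lower resting activity.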